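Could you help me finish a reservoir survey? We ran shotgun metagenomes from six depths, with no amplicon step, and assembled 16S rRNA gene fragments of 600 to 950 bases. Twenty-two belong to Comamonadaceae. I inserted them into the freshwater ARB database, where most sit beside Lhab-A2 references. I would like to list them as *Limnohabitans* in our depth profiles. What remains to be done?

Hold off on that name. Lhab-A2 appears to contain both *Limnohabitans* (lineage LimD) and relatives of *Polaromonas*. So few bases separate these genera that small errors in the reference alignment can rearrange them, and skipping PCR does nothing about that. Here is my plan.

1. Export references spanning each candidate tribe. Add near-full-length sequences from cultures of every neighbouring genus, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*.
2. Strip all gaps and run references and fragments through MAFFT together. This matters most, because insertion preserves any existing errors.
3. Select a substitution model from the data and build maximum likelihood and Bayesian trees.
4. Repeat with everything trimmed to the region your fragments cover, and with the original alignment for comparison. Trust groups supported at both lengths after realignment.
5. If Lhab-A2 divides, see which part each fragment joins. Where covered, the R-BT065 and Rho-BAL47 probe targets should both be present in LimD and absent in the *Polaromonas* relatives.

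Name the genus where placement is stable and available signatures agree. List the rest as Comamonadaceae with their database label.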